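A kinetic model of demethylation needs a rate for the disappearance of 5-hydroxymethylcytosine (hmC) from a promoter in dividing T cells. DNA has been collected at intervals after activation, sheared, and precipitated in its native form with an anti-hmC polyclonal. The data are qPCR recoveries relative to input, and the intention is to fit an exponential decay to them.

Fit the rate to fresh precipitations of fully denatured DNA, with IgG controls. The reason follows from how recovery arises.

Consider fragments with one CpG. Let x, y and z be the fractions in which hmC faces C, methylcytosine (mC) and hmC, respectively. The hmC content is H = x + y + 2z. With capture efficiencies a, b and c, background-corrected recovery is R = ax + by + cz.

For R to track H in every mixture, a must equal b. Yet a can remain near zero, even with plentiful antibody, while b and c are large. An mC/mC control measures none of these coefficients.

Replication places parental hmC opposite new, unmodified C, moving it into x. Recovery can therefore fall faster than content, inflating the rate.

Separating the strands removes the partner, leaving one efficiency, so R is approximately proportional to H. Subtract IgG recovery and fit R(t) = R(0)exp(−kt).

Unequal efficiencies are documented for only one polyclonal on synthetic probes. Check yours by comparing shifted/(shifted + free) for matched hmC/C and hmC/mC duplexes on a native gel.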